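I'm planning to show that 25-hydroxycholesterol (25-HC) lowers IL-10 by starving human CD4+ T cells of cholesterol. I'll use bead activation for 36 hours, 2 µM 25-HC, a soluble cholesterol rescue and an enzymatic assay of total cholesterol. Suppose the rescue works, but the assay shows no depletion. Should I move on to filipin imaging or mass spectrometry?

Best answer: Both choices treat reversal by a nutrient as proof that the nutrient was scarce. But a supplement can also work by disarming the inhibitor, in which case there may be no shortage to find. A small membrane pool could be depleted in your cells, yet you might spend months chasing it on the strength of that rescue while overlooking the intermediates.

In activated human CD4+ T cells, soluble cholesterol given with 25-HC can return SREBP-2 target expression towards normal. The mechanism isn't known, but it means your rescue may just be undoing the block.

So do qPCR next. Compare LDLR, HMGCS1, FDFT1 and DHCR7 within each donor across vehicle, each sterol alone and the pair. Alongside, try atorvastatin at doses around 5 µM, with and without 250 µM mevalonate, since a reversible drop in IL-10 would support a need for pathway activity. If the genes stay off during cholesterol rescue, finer cholesterol measurements make sense. If they come back on, the rescue gives you no grounds for preferring starvation to the loss of an intermediate.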